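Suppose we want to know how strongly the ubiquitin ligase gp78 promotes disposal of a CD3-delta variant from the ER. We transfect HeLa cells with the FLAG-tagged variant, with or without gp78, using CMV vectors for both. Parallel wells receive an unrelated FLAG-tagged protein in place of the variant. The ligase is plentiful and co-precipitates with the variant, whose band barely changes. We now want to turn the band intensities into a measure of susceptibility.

Calling the variant resistant could mistake a limit of the cell for a property of the protein. Let S and C be the substrate and control signals. Dividing out general effects on expression gives

F = (S with gp78 / S without) / (C with gp78 / C without).

In a simplified model, a cell would hold an amount A of substrate, and added gp78 removes D, so F = 1 − D/A. Removal also requires endogenous ubiquitination and extraction factors. If these cap D at M, then F cannot fall below 1 − M/A. As CMV pushes A far above M, F approaches one, however much gp78 binds.

The quantity to change is therefore A. Express the variant from a weaker promoter, such as SFFV U3, and try 50 to 500 ng per well of a six-well plate at constant total DNA. Below capacity, D scales with A, so choose the lowest quantifiable dose where F levels off. Only then titrate gp78, and confirm turnover by a chase.

The cap is inferred from limited, qualitative evidence. If lowering expression leaves F unchanged and a known sensitive substrate is degraded, the original vector can stay.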